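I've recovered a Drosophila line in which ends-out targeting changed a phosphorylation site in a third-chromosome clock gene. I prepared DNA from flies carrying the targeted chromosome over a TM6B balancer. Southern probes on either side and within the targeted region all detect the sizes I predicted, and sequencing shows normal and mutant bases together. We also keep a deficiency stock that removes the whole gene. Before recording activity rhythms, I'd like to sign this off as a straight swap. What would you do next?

Cross the line to your deficiency stock first. The balancer carries the normal gene, so it contributes a normal band and base whatever happened during targeting. A tandem duplication extending past your restriction sites could have preserved another normal copy on the targeted chromosome without changing any fragment size.

Use the balancer markers to select knock-in/deficiency offspring, then repeat the blot and sequencing. A straight swap leaves only targeted bands and the mutant base. If normal sequence persists, the line has an extra copy that could mask a rhythm defect.

Should those offspring not survive, run qPCR on balanced flies for a sequence beside the altered codon. Calculate 2 × (target/reference in carriers) ÷ (target/reference in wild type), expecting two for replacement and three for one retained copy. Follow an abnormal result with genome sequencing to map the rearrangement.

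I cannot give you a reliable frequency for this, but the cross takes only about two weeks. Until then, record the mutation as present and replacement as unconfirmed.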